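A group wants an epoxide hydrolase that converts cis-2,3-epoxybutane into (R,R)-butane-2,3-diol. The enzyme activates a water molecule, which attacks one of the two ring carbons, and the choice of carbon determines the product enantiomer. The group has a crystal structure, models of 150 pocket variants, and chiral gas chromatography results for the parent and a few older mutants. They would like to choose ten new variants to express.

Begin by looking at what is attached to the reacting carbons. When they carry bulky or conjugating groups, such as phenyl rings, selectivity can depend on clashes and orbital alignment that develop only near the transition state. Classical molecular dynamics never reaches that geometry, so such substrates call for comparing the competing transition states in a large quantum chemical model of the pocket.

Here each carbon carries only a methyl group and a hydrogen. There is no aromatic ring to align and little bulk to accommodate. The usual screen, counting near-attack conformations (NACs), is therefore appropriate.

1. Dock the epoxide into each variant, place the nucleophilic water, and assign protonation states that fit the mechanism.
2. Equilibrate each complex and run several independent simulations with different starting velocities, so that one trapped pose cannot dominate.
3. Define a NAC before inspecting the results. Require the water oxygen to be near contact distance from the carbon and lined up for backside attack, with the catalytic hydrogen bonds intact. Use identical criteria for both carbons and all variants.
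4. Count the qualifying frames for each carbon. Attack inverts that carbon, so opening at the S center gives the (R,R)-diol.
5. Estimate the enantiomeric excess as ee ≈ (N_RR − N_SS)/(N_RR + N_SS), where each N is the count leading to that product. A ratio of nine to one corresponds to 80% ee.
6. Check that independent runs agree and that the parent and older mutants show their measured preferences.
7. Choose ten variants that favor the (R,R) product and form NACs reasonably often, since a ratio based on a handful of frames is unreliable.

The group can then express those ten and measure conversion and ee by chromatography. Transition state calculations are unnecessary for this screen.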